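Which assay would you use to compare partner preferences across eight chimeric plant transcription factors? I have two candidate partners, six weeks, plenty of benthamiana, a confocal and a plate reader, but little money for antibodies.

I'd use split luciferase in benthamiana, which handles 16 pairings cheaply and, unlike BiFC, is reversible.

1. Spend two weeks cloning the chimeras, parents and partners as NLuc and CLuc fusions, then one testing orientations with the parents.
2. Infiltrate each strain at OD600 0.3 with P19 and a Renilla normaliser, including a parental positive and an unrelated nuclear protein on each leaf.
3. After two to three days, read leaf discs in white plates with 1 mM luciferin, or use extracts for dual luciferase. Use six plants in each of three runs.

Compare each chimera's ratio between partners, which largely cancels its expression level. Include an HA tag so one antibody can check double negatives. Confirm the best two by acceptor photobleaching FRET on your confocal, which also checks nuclear localisation.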